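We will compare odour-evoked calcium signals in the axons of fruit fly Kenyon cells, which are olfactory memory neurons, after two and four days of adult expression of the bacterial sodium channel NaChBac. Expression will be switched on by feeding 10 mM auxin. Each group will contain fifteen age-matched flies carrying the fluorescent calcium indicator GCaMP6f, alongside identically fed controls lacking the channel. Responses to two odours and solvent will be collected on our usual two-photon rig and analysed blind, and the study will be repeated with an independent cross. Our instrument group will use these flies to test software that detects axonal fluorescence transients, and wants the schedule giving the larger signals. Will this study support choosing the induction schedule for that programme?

NaChBac is usually added to make neurons more excitable, but it inactivates slowly, and prolonged depolarisation can inactivate native sodium channels or prompt cells to compensate. Four days of expression could therefore give smaller odour responses than two. That would matter if you were assuming that longer induction means more activity. You are measuring both schedules directly, though, so either ordering answers your question, and the controls will show whether the channel increases the signal at all.

Auxin at 10 mM can itself affect feeding and metabolism, and the four-day group will have had longer exposure. Age matching and identically fed controls help separate that from the channel's contribution. More to the point, the flies used for software testing will receive the same feeding, so any auxin effect is properly part of the schedule you are choosing.

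GCaMP6f buffers calcium as well as reporting it, and its response is nonlinear. If its expression also depends on the auxin switch, or the channel raises resting calcium, baseline brightness could differ between groups and change the fractional response without a matching change in spiking. That would complicate conclusions about excitability. Your instrument group needs fluorescence transients, however, and those are exactly what you will record, with the same indicator in the same axons.

The odour delivery can also stimulate the fly through airflow or solvent, and any one odour recruits only a sparse subset of Kenyon cells. The solvent trials reveal the former, while using two odours reduces the chance of picking a schedule that suits just one stimulus. Fifteen flies per group, blind analysis and an independent cross should distinguish a practically useful difference from chance, and a difference too small to detect would leave little at stake.

I am fairly confident that this study will support the choice, because it compares the signals your colleagues want under the conditions they will use. Run it as you have designed it.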